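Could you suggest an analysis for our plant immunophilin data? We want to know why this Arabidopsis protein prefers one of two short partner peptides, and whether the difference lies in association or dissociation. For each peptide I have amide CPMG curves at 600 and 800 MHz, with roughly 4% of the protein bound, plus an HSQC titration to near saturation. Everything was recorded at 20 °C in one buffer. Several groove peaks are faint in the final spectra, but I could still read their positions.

Take the bound population from your titrations, and let the bound state have its own R2.

Those faint groove peaks are the reason. Even a short, weakly binding peptide can switch between bound conformations, raising R2 far more than its mass suggests. A standard fit forces equal R2 values and compensates by lowering the bound population, pB. Kd can then be about tenfold too high, despite good curves and correct shift differences.

1. Check whether leftover free-bound broadening explains the faint peaks. If lineshape fits still need very large bound R2 values, suspect exchange within the complex. Recovery on warming supports this.

2. Determine each Kd at 20 °C from fast-exchanging peaks or full lineshape analysis.

3. Use the total site and peptide concentrations in each CPMG sample, P and L, to calculate S = P + L + Kd. Fix pB = [S − √(S² − 4PL)]/(2P).

4. Fit both fields together with the Bloch-McConnell equations. For each peptide, float free and bound R2 per residue and field, one shared kex, and one |Δω| in ppm per residue.

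5. Calculate koff = (1 − pB)kex and kon = koff/Kd. Refit across the uncertainties in Kd, P and L, because bound R2 can absorb concentration errors.

6. Run the standard fit too, and compare its Kd, (1 − pB)(L/pB − P), with the titration value. The constrained model should fit at least as well, match the titration shifts, and put large bound R2 values on the faint residues. Expect little gain in χ². Its own Kd agreement is imposed and proves nothing.

Report both off-rates for each peptide, since theory suggests that the standard kex absorbs the R2 difference. Trust an explanation of the preference only if it survives both treatments. Evidence for the size of this bias is limited, so let step 6 show how much it matters for your protein.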